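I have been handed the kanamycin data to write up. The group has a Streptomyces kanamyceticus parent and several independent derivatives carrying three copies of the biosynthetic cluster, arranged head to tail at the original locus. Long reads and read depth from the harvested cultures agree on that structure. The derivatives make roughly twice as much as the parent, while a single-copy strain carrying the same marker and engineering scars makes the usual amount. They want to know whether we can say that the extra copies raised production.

Is there anything besides copy number that I need to exclude? There would be if the extra clusters had gone into a distant attachment site, such as the ΦC31 site in the chromosome core. That changes their surroundings as well as their number, and one relocated copy can sometimes deliver the whole gain. I would then need a strain with the native cluster deleted and a single copy at the new site. Labs have had mixed results with relocation, so I would have to check it in our own background.

But these copies lie in tandem where the cluster has always been. Nothing has moved to another region, so a relocation strain would answer a question that this design does not raise.

The ordinary comparison will do. The marked single-copy strain covers the engineering, and the sequencing shows that the array was still present at harvest. I will plot every independent clone against that control, give the fold change with its confidence interval, and write that increased cluster dosage raised kanamycin titer under our fermentation conditions.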